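Dear colleague,

Two surface proteins, CD25 and CD127, are used to sort conventional helper T cells from regulatory ones. In blood, cells bearing both are mostly conventional. In breast tumours they can resemble regulatory cells, possibly because they are converting, and the blood rule then exaggerates the groups' kinship.

Similarly, the OX40-Cre mouse is supposed to delete genes in certain T cells, but also does so in the epidermis. Disease originating in skin can then be pinned on immunity. Each label gathers in cells that its users never intended.

That brings me to your project.

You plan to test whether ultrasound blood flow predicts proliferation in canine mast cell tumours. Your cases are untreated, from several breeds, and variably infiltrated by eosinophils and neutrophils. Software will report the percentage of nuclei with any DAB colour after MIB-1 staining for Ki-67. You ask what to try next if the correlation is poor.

Before adding dogs, ask who else satisfies your rule, because uninvited cells contribute variation of their own. Yours are granulocytes, which often stain weakly and nonspecifically. These tumours usually proliferate slowly, so inflamed ones easily score too high, and you might abandon a useful ultrasound measure.

Unlike the mouse's skin, your intruders tend to give a fainter signal than the target, which you can exploit. Switching to total positive density won't remove them. Measure DAB at each nuclear centre, and report strongly positive nuclei per mm². Start below 70 on a scale where 0 is darkest and 255 lightest, tuning this on your inflamed slides. That seems to reduce the inflation without guaranteeing tumour identity, so also repeat the correlation without tumours whose inflammatory cells exceed 10% of tumour cells.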